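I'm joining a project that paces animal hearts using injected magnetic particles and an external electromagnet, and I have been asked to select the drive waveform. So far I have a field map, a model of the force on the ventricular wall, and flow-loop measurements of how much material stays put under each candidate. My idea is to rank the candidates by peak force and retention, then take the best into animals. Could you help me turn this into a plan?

Your ranking would favor waveforms that barely pace. Retention rewards holding currents and short gaps, both of which nearly eliminate capture. Static force also misses what probably excites the tissue, namely freed particles accelerating into it.

Shortlist only waveforms that leave the field at zero for most of the period, even though they shed more material. Begin with square pulses lasting 30–60 ms. At 5 Hz, choose 40 ms on and 160 ms off, and obtain slower rates by adding off-time.

On the bench, establish that current decays fully and that the core retains negligible magnetism. Estimate switching time as inductance × current change / driver voltage, aiming for about 20 ms or less.

In animals, give collection its own stage, with constant current during injection and for 30–60 seconds beyond it. Then pulse at double that level. Rank candidates by synchronized arterial pressure beats, since magnetic artifacts obscure the ECG, and expect rodent runs to last only seconds.

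The best timing hasn't been established. If you explore intermediate gaps or tiny baselines, follow each failure with brief, fully released pulses on the same dose to see whether capture recovers.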